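A microbiologist typing Listeria naturally assumes that the PCR bands for serotype 1/2b mean a 1/2b strain. Yet some strains of other serotypes have gained or lost marker genes and give identical bands, inflating the count however often the test is repeated. A signature can be less exclusive than the original survey suggested.

Users of our histology service should bear this in mind with questions like the following.

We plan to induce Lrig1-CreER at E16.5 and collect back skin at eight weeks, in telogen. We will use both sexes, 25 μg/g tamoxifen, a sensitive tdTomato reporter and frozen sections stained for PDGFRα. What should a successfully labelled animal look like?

Predicting from the name "upper lineage driver" is like reading the band key: it assumes that nothing else gives the signal. Deep red cells would then be miscalled papillary, or a good animal discarded. The resemblance is only logical, since here weakly expressing cells may recombine, or cells may mix later.

Expect efficient induction to extend below the upper dermis. Besides papillary dermis, dermal papilla and arrector pili, you should see many sheath cells, reticular fibroblasts and occasional Sca1+ cells in otherwise largely negative fat. Label mainly in papilla and arrector pili indicates sparse induction. Establish your efficiency in a pilot litter, judge leakiness from uninduced controls, and keep animals with reticular label.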